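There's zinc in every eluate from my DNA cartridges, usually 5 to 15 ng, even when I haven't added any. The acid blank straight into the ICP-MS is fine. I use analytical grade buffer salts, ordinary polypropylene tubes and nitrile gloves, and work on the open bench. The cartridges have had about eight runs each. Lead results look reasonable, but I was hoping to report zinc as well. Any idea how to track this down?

My best bet is the buffer salts. DNA concentrates zinc from everything you load, so just 1 µg/L in 10 mL could explain your blank. Next come gloves, tubes and dust, then zinc left in the cartridges or frits.

Run these checks in triplicate, comparing results in ng:

1. Measure each buffer, acidified, and the eluent. If a buffer is responsible, pass it through Chelex 100 before adding any magnesium or calcium and recheck the pH, or buy trace metal grade.
2. Take eluent through your usual tubes and handling without a cartridge. If zinc appears, soak the plasticware overnight in 5% nitric acid, rinse with ultrapure water and work under a cover. Nitrile often sheds zinc, so use polyethylene overgloves.
3. Elute a cartridge three times without loading. Falling zinc suggests residue, so wash with 1 mM EDTA at pH 8, then plenty of water. Steady zinc above the handling blank suggests leaching, so try a new cartridge with acid-washed frits.
4. On a cleaned cartridge, compare your normal buffer volume with five times as much. Zinc that rises with volume confirms the buffer.

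After cleanup, run seven full procedural blanks, subtract their mean and use ten times their standard deviation as your quantification limit. If that is still too high, load more sample or report zinc as below that limit.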